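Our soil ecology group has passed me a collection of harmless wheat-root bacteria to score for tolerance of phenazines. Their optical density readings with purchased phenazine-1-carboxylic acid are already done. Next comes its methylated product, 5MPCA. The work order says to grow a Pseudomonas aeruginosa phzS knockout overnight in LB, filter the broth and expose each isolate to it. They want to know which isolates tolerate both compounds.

The only evidence that this broth will contain 5MPCA is the knockout's genotype. Such cultures can lack useful amounts, so I might score an isolate as tolerant without ever exposing it. Not every lab sees this, which makes my own LC-MS check at m/z 239.0815 essential.

I will obtain filtrate from E. coli K-12 with a plasmid constitutively expressing phzA-G, phzM and a mostly intact phzS, frameshifted at nucleotide 998. It gets a night of shaking in LB at 30 °C before centrifugation and sterile filtration. Antibiotic selection improves yield, but I must check each isolate's susceptibility. Sensitive isolates will need antibiotic-free batches, with production confirmed separately.

To make the filtrate more active, I will supplement it with 5 mM dithiothreitol as the assay starts, having titrated that reagent alone on the isolates. Aerated twofold dilutions will run downward from neat filtrate, beside equally treated empty-vector, phzA-G and full-pathway controls. My scores will reflect tolerance of 5MPCA plus the pyorubin it forms.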